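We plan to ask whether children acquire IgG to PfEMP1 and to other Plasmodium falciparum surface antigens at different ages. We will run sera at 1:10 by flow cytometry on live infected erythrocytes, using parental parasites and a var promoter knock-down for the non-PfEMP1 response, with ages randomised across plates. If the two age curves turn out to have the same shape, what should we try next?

Best answer: Most people would suspect a shared plate effect, but randomising ages keeps that from creating a common age trend.

I'd look at how you define "non-PfEMP1". It rests on an intervention that lowers a target, and binding assays can respond strongly to whatever is left. Glycobiologists meet this when they destroy sugars with periodate: some sugars survive, so continued receptor binding doesn't prove that recognition is sugar-independent.

Your knock-down probably still carries PfEMP1, enough to explain roughly half its IgG signal. Both curves would then contain the PfEMP1 response, pulling them together and suggesting simultaneous acquisition even if the timing differs.

Before recruiting more children, repeat the second curve on a matched knockout of the trafficking protein SBP1, or on lightly trypsinised knock-down cells. Use 10 µg/mL for 15 minutes at 37 °C, stop with inhibitor and wash. The concentration provides the selectivity, because PfEMP1 is generally lost there, whereas RIFIN antigens reportedly persist and are cleaved at 1 mg/mL. First try 0, 5 and 10 µg/mL with a few reactive sera, and run the cohort where the signal levels off.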